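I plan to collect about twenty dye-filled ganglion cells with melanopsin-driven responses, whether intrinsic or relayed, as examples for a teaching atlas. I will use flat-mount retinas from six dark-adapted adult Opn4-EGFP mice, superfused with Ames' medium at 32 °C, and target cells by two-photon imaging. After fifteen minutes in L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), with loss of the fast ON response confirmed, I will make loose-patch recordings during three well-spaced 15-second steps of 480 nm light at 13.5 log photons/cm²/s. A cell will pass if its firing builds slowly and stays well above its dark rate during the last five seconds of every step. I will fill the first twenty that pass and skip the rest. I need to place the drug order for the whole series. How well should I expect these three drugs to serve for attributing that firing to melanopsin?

My steps deliver about 300,000 photons per square micrometer each second. That is comfortably above melanopsin threshold, but it will also saturate rods and drive cones, so wavelength and intensity alone attribute nothing. The question is whether any rod or cone signal could survive the drugs and still pass my criterion.

Sustained ON input would be the best mimic. However, 100 μM L-AP4 is many times what is needed to saturate mGluR6 on ON bipolar cells, and anything left must then cross synapses blocked by DNQX and D-AP5. Fifteen minutes at a few milliliters per minute exchanges a small chamber dozens of times, and loss of the fast ON response confirms access to the tissue.

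DNQX is competitive, so a little OFF signaling might survive, though results on this differ between labs. That should mainly cause suppression during light or a burst afterward, neither of which resembles firing that builds and remains high ten to fifteen seconds into all three steps. Spontaneous drift is also unlikely to follow the light three times. Two-photon targeting could adapt a cell and weaken its response, but that would cost me a candidate without admitting a false one.

Gap junctions remain open, so a passing cell could be receiving current from a melanopsin-expressing neighbor. That would matter if I were claiming intrinsic photosensitivity, but relayed responses qualify for this atlas, and a gap junction blocker could remove examples I want. Favoring strong responders is equally harmless. I need only three or four cells per mouse, and I am not estimating subtype frequencies.

For the order, five milliliters per minute for four hours per mouse comes to about seven liters across the series. That takes roughly 130 mg of L-AP4, 42 mg of D-AP5 and 85 mg of DNQX disodium salt, with L-AP4 probably dominating the bill.

I am confident that these three drugs, together with the slow, sustained firing criterion, will support calling the responses melanopsin driven. I will order them in those amounts, scaled to my actual flow rate, and run the series as planned.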